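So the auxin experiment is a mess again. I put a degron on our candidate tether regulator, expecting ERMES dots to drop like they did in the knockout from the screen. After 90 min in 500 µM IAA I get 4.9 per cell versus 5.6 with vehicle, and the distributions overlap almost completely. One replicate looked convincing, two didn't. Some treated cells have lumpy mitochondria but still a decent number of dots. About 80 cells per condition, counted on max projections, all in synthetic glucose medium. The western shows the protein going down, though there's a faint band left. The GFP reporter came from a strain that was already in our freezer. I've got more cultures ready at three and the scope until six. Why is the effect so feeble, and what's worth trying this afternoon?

My best guess is that 90 minutes of partial depletion is too little. Residual protein may suffice, and existing contacts may take generations to dilute out. Your counting could also hide a change, since projections merge dots, especially on lumpy mitochondria. Alternatively, the knockout phenotype could reflect mtDNA loss, a second mutation or a different reporter. For now, you haven't established an effect.

At three, split a log-phase culture into vehicle, 500 µM and 1 mM IAA, using fresh stock and matched solvent. Start earlier if you can. Image at 90 and 150 minutes, keeping IAA in the mounting medium, and save western samples at both times. Include an IAA-treated control lacking TIR1 or the degron, since auxin itself could cause the lumpiness.

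While waiting, check the freezer strain's genotype and untreated mitochondria, because ERMES tags can impair function. If you have the knockout with this same reporter, image it too. Normal counts there would put the screen hit in doubt, while counts near 5.6 and below the parent's would suggest your degron strain is already compromised without auxin.

Count blind in 3D, measure dot intensity too, and compare replicate means. Dots may dim before they vanish. If nothing moves, try six hours and overnight. If thorough depletion still does nothing, remake and complement the knockout.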